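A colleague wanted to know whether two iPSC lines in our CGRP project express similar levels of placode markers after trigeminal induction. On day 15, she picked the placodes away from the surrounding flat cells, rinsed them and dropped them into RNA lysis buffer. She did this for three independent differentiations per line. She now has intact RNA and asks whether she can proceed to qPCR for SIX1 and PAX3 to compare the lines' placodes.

She should run the qPCR on these samples as planned. Picking causes trouble when placodes are grown onward to make CGRP-releasing neurons, because the flat cells appear to maintain peptidergic fate during maturation. Her placodes went straight into lysis buffer. They grew beside their neighbors until collection and had no later period in culture in which to change fate.

Picking also suits her question, which concerns the placodes themselves. A lysate of the entire dish would mix marker expression within placodes with differences in how many flat cells each line produced.

She can reverse-transcribe equal amounts of RNA and include the usual no-template and no-reverse-transcriptase controls. For each marker, she should subtract the mean Ct of stable reference genes from the marker's Ct, then compare these values between lines. Technical replicates should be averaged, with each differentiation counted as one observation. Her conclusions will describe the placodes at day 15, and nothing about the collection needs repeating.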